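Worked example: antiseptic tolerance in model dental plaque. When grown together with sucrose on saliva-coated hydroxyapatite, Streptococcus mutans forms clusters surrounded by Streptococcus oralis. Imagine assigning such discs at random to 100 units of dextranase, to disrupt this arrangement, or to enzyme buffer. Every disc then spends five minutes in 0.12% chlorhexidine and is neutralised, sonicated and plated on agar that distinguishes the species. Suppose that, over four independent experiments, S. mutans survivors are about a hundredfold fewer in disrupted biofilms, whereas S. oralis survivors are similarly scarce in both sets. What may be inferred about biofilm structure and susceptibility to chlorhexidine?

Let's follow an S. mutans cell from disc to colony. First it meets dextranase, which cuts α-1,6 linkages in extracellular glucan. The enzyme does not attack peptidoglycan or membranes, so direct killing is implausible. Our cell could float away and be discarded, but to explain the result that way we would need to lose about 99% of the population. Dextranase leaves the α-1,3-rich insoluble glucan that helps anchor established clusters, so loosening with some shedding is much likelier than near-total removal. Counts before chlorhexidine would measure that contribution.

Next comes the antiseptic. Chlorhexidine is cationic and binds to outer cells and matrix, so over five minutes a buried cell can receive much less than an exposed one. S. oralis, on the outside, should fare badly either way, as it does. Opening the structure removes the shelter, although it changes the glucan and the arrangement together.

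Finally we neutralise, sonicate and plate. A surviving clump gives only one colony, so unequal dispersal could distort our count. However, digested biofilms should disperse more readily, raising their counts and making us underestimate the difference.

We can reasonably infer that the intact, glucan-dependent structure substantially protects S. mutans from this brief chlorhexidine exposure, with no evident protection for the surrounding S. oralis. Disruption leaves about a hundredfold fewer survivors, most plausibly through better antiseptic access. This is tolerance conferred by the structure as a whole, and the experiment does not apportion it among matrix, cluster packing and the S. oralis layer.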